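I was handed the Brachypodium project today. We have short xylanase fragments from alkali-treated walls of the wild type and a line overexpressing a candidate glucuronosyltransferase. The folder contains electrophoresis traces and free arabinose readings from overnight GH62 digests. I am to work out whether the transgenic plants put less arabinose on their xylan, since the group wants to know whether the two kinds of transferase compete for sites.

What would a lower reading actually tell me? There might be less arabinose, or the same arabinose might now have glucuronic acid on the xylose next door. That neighbour, like a neighbouring arabinose, can stop GH62. Extra glucuronic acid could therefore mimic competition, and I cannot count on longer digestion to fix it.

GH51 can remove crowded arabinose, so I need parallel GH62, GH51 and untreated aliquots of both genotypes, with equal xylan input. I will include a substrate with isolated arabinose to show that the enzymes work.

If a gap between genotypes closes with GH51, I will favour altered spacing. If it persists, reduced arabinose becomes plausible, although I must check for capped residues and measure total arabinose by acid hydrolysis. Peaks that move only with GH51 should go for tandem mass spectrometry, since resistance cannot prove positions.

This behaviour is documented for few enzymes, and other labs do not always see it. Before saying anything about competition, I will try our stocks on known isolated and adjacent substitutions.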